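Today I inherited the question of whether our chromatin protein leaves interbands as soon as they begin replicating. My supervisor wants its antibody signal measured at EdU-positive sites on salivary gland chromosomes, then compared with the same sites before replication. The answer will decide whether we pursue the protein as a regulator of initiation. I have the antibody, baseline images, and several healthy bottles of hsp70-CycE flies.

A rushed experiment could make protein loss well into S phase look like loss at initiation. After the usual 37 °C shock, even fully labeled glands contain mixed stages, probably because transcription restarts unevenly among cells. I will use 35 °C for half an hour, which brings nuclei in over roughly 20 minutes. I need larvae just short of pupation, so that their own endocycles are largely over. Dissections will follow 70–90 minutes of recovery at room temperature. Before measuring any antibody signal, I will confirm that this interval gives early EdU patterns in our flies.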